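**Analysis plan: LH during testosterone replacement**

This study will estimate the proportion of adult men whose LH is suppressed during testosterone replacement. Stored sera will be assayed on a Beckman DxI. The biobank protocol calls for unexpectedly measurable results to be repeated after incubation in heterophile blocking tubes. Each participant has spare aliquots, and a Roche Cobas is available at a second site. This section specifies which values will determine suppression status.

Suppression will be classified from untreated serum. Blocked results will not be substituted, because the tubes can raise Beckman LH artificially. We anticipate little movement in most specimens and a scattered upper tail of roughly 2- to 40-fold increases, with no matching movement on Roche. Such errors could make suppressed men appear unsuppressed. Evidence in adults is scant, so we will determine the frequency locally.

Unexpected results will go to the Cobas first. Those sera and several interference-free controls will then be assayed on both systems, with and without blocking.

We will graph treated/untreated ratios on a log axis and tabulate the median, range, and proportions doubled or halved. The proportion doubled will carry more weight than the Wilcoxon signed-rank test, which can miss isolated large errors. Changes above 2.8 times the replicate coefficient of variation will trigger review.

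Increases restricted to Beckman will be coded as probable tube artifacts. Decreases into agreement with Roche, allowing for platform bias estimated from untreated pairs, will be coded as probable interference. All discordant untreated results will be investigated before classification.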